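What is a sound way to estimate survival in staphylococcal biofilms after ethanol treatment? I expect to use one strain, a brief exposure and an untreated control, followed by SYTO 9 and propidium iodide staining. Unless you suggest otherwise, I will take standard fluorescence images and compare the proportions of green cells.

The colours arise because SYTO 9 enters cells generally, while propidium iodide enters those with damaged membranes. After ethanol, however, many cells show just a green rim. These are probably damaged, although standard widefield images can make them resemble live cells.

As laboratories' findings are mixed, check your own preparation. Resolve rims from interiors in untreated, treated and ethanol-killed samples, and plate companions. Keep a separate ring count, assigning it to damage if it goes up as colonies go down. Let the colony counts determine your survival claim.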